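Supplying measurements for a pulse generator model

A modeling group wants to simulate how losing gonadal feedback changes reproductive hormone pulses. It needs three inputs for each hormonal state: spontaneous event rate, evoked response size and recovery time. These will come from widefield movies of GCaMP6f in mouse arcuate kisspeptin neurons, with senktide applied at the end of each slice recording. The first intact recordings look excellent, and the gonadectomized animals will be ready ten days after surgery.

A model fitted to movies taken at the intact settings could mistake the camera's ceiling for a biological limit. Clipped responses look too small, and their flat tops distort recovery times. The risk arises because these neurons can be several times brighter at rest after gonadectomy in either sex, and they also respond more strongly to senktide. A constitutive promoter, apparently equal indicator protein and an unchanged event rate do not rule this out. Dimming the light for everyone may instead lose intact events in noise, giving the model a false difference in rate.

The essential precaution is to try the strongest stimulus in both groups before collecting the main data. Examine raw pixels at the peak, and confirm that small events remain visible in intact tissue.

If resting brightness will also inform the model, begin every slice with an image at one shared, nonsaturating setting. Compare event-free fluorescence after background subtraction, treating cells as nested within slices and animals.

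Where no setting suits both sets of movies, leave exposure and gain alone and match baseline histograms through illumination. Initially place the 90th percentile of pixel intensity below about 30% of the camera's range. Intact slices may require almost full power. Note every setting and measure the delivered light, so that (fluorescence − camera offset)/(power × exposure) can approximate the difference you have hidden.

Convert traces to ΔF/F0 = (F − F0)/F0, with F0 the resting fluorescence, and detect events against each cell's own noise. Warn the modelers that a higher F0 makes the same absolute rise smaller. Release the parameters only after verifying unclipped peaks and comparable adjusted baselines and bleaching.

Do not enter extra brightness as higher resting calcium without a calibrated ratiometric or lifetime measurement, or as greater expression without a protein assay. Support comes from a single laboratory and reporter line within roughly three weeks of surgery, so take the magnitude from your own preparation.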